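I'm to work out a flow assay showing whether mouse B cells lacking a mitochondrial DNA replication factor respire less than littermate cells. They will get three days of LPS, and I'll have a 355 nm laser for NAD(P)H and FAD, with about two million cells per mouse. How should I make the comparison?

These cells will have lived with their defect for days, while my intuition about the signal comes from inhibitors that act in minutes. Given time, a system can settle somewhere quite unlike its first response, probably by compensating.

Here I would expect NADH to accumulate and lower FAD/(NAD(P)H+FAD). But activated mutants can stay near resting NAD(P)H and have the higher ratio despite respiring less, and I might call them healthy. Not every lab sees this, so I must test it in ours.

I'll run resting and activated cells of both genotypes, equilibrated for 45–60 minutes with and without glucose, and report both channels. After a baseline, I'll add oligomycin, titrated around 10 µM, and read to a plateau. Respiring cells should gain NAD(P)H. A high ratio with a flat response would suggest impairment, which I'll confirm by oxygen consumption.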